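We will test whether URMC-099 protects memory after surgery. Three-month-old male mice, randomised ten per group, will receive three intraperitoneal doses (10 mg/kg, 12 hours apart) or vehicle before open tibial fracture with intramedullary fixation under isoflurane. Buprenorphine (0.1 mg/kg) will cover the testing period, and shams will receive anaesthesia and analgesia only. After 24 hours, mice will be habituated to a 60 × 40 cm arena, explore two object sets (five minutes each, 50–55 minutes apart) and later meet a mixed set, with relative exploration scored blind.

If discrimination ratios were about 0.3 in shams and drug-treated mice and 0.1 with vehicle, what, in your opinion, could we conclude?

I'll go through what else each treatment does. Isoflurane can affect cognition, and buprenorphine alters activity and exploration, but shams receive both and still reach 0.3. Neither alone explains the deficit. The vehicle and repeated injections could cause irritation or stress, but both fracture groups share those, so they can't readily explain the drug's advantage.

The fracture and pin also make walking harder. Could the drug simply help mice reach the objects? A ratio largely cancels changes in total exploration, so lameness would have to curtail sampling substantially or strand mice near one object. With a stabilised bone, analgesia and a small arena, I think that is unlikely, and exploration times from the same recordings would show it. Object odours and arena cues are common to all groups and shouldn't favour one treatment.

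Assuming the difference is statistically supported, I would conclude that URMC-099 pretreatment prevents the early postoperative loss of object discrimination in young male mice, keeping performance near sham levels. Protection of memory is the likeliest reading. Since both sets were seen before, this concerns memory for the earlier encounters, such as their order. It doesn't establish the mechanism, lasting protection or benefit from dosing after surgery.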